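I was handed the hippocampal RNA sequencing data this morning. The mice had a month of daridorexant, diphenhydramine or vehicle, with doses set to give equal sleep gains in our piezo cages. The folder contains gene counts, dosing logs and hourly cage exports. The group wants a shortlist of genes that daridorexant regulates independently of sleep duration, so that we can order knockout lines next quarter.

My shortlist would come from contrasting the drugs, which cancels duration only if the mice really slept equally. I don't know that. The cages count motionless, evenly breathing animals as asleep, and a sedating antihistamine could produce that state during wakefulness. If diphenhydramine added less real sleep, I would be ordering knockouts of ordinary sleep-responsive genes. Vehicle subtraction can't cancel an error that belongs to one drug.

So I first need simultaneous EEG/EMG and piezo from a subset on each treatment, with our doses and schedule. I'll score wake, NREM and REM hourly and split light from dark. Bias is piezo minus EEG sleep, and true gain is piezo gain minus (drug bias − vehicle bias). I have no trustworthy correction to borrow for diphenhydramine.

Then I'll check whether the confidence intervals for the between-drug differences in EEG total and NREM sleep exclude any sizable share of the gain. If not, we need doses set by EEG before collecting more tissue.

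For now, I'll label the genes "different between drugs, possibly through sleep duration" and ask that the order wait.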